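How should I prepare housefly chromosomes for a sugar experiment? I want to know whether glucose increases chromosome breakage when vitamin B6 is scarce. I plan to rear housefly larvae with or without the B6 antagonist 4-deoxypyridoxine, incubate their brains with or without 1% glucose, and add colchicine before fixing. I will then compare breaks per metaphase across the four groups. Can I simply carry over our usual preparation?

Start with your usual preparation, but verify that it arrests all four groups. In brains of the Drosophila pyridoxal kinase mutant dPdxk¹, which is short of active vitamin B6 (pyridoxal phosphate, or PLP), 1% glucose lets about two fifths of mitotic cells keep their spindles through standard colchicine treatment. Equal doses therefore need not give equal arrest. Whether this happens in houseflies, or with an antagonist, is an open question that you will have to settle in your own material.

1. Incubate all four groups side by side. For reference, the Drosophila conditions are four hours at 25°C in 2 mL of 0.7% NaCl with 10% fetal bovine serum, with 10 µM colchicine for the last 90 minutes.
2. Fix the brains and look for anaphases.
3. Immunostain parallel brains for tubulin, and count the fraction of mitotic cells with spindles in each group. This is the key step, because a cell can keep its spindle without reaching anaphase.
4. If spindles survive, try 1.7 mM tyrosine (0.31 mg/mL) throughout the incubation, in every group, and stain again. It roughly halves resistance in the Drosophila mutant, but you need to see whether it helps in houseflies.
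5. Score breakage with and without tyrosine. It makes no detectable difference in the glucose-treated Drosophila mutant, although the evidence is limited. It is not known to make counts more accurate.

Do not rely on more colchicine or a longer exposure. Keep PLP for rescue controls, too. In Drosophila, 1 mM PLP improves the arrest but strongly suppresses sugar-induced breakage, which is the very effect you want to measure.

If your staining shows no spindles, keep your preparation as it is. If it shows some, adopt tyrosine for all groups once you have seen that it reduces them and leaves breakage similar.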